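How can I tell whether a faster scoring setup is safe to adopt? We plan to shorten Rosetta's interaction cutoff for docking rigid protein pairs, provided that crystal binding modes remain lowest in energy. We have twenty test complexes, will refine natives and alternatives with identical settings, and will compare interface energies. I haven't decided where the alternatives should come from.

Best answer. Unequal refinement is the obvious trap, and your identical settings take care of it.

Equal treatment afterwards doesn't give equal chances of being found, though. With one solution provided and the others left to brief searches near arbitrary origins, failing to find a better one is weak evidence.

Your shortened cutoff might favour a wrong interface that no decoy approaches. The native would still win, and you would adopt a damaged score.

Get the alternatives from replica exchange, because even 100,000 ordinary random starts can miss funnels below the native. Neither polishing clusters nor checking half-runs closes that gap. Do four independent low-resolution runs of five million steps at three temperatures, aiming for 25% swap acceptance. Throw out the hottest level and interchain scores above +10, and refine everything left using the shorter cutoff. Count a complex as provisionally safe only if the runs converge with the native clearly lowest.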